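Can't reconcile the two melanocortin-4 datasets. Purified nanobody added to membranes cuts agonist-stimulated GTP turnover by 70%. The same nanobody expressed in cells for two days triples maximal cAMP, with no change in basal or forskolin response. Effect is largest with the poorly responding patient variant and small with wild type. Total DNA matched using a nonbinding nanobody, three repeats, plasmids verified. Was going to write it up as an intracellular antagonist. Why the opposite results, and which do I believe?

I'd believe both. My best bet is that the nanobody acts as a chaperone in cells, stabilizing MC4R so that more reaches the surface, while inhibiting coupling when bound. Membranes have a fixed receptor pool and show only the inhibition. Over two days, extra receptor could outweigh that, especially as cAMP is amplified. Many MC4R patient variants are retained inside the cell, which would explain the larger effect there.

Measure surface and total receptor for both forms, with each nanobody, using an extracellular tag on intact and permeabilized cells. A rise at the surface supports this. Then titrate receptor DNA and compare full agonist curves at matched surface levels, where inhibition should reappear. Overnight treatment with a chaperone such as ML00253764, thoroughly washed out, is a useful positive control.

If surface levels are unchanged, the next candidate is reduced desensitization, because an intracellular binder can also block kinases or arrestin. Check a cAMP time course, arrestin recruitment and internalization. If those are unchanged too, titrate the nanobody on variant and wild type membranes, since concentration or genotype may differ between your assays.

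Hold off on calling it an intracellular antagonist. For now, report that it inhibits G protein activation in membranes and increases maximal signaling on prolonged expression.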